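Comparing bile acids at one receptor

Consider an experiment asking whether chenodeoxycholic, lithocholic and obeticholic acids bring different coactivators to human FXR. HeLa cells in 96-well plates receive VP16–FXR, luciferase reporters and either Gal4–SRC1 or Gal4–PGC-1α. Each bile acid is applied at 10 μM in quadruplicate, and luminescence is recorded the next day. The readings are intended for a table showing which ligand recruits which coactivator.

Cotransfect an RXRα plasmid carrying neither Gal4 nor VP16, beginning near 5 ng per well. Although Gal4 provides DNA binding, FXR can still need its dimer partner for detectable recruitment. In unsupplemented HeLa cells, even obeticholic acid can seem unable to recruit PGC-1α, while the weaker acids can wrongly score negative with SRC1.

This requirement is not established for every construct, so test each coactivator across RXR doses, including zero, at constant total DNA. Normalize to vehicle within each mix, then complete the table using the smallest dose that gives dependable induction.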